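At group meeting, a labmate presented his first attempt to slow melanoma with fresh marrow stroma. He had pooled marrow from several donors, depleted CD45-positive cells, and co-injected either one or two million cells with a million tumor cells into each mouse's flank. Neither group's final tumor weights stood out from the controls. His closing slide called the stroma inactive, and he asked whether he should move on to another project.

His conclusion is premature, because both doses may have been too large. These cells can curb growth clearly at one per ten tumor cells, yet do little at parity and nothing detectable at double. He should go down to 100,000 stromal cells, keep the million tumor cells, and weigh tumors against concurrent controls after two weeks, with around twelve mice each. Experience differs across laboratories, so he should rerun his original doses alongside to see whether that decline occurs here. Meanwhile, his slide should limit its claim to the doses he tried.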